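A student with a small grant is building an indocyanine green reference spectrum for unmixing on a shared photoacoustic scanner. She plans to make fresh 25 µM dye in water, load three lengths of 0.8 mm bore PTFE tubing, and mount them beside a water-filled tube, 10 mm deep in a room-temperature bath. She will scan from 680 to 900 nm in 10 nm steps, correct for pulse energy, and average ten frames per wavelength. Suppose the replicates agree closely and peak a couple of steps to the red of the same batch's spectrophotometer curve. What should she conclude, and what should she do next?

Close agreement among the tubes shows repeatability, but all three share the same dye, wall material and laser. A shift of about 20 nm could therefore be a common artefact, and it would carry into every unmixing that used the reference.

Several explanations fit poorly. Ten millimetres of water absorbs only a few percent near the peak, with too little variation to move it that far. Dimers are expected at 25 µM, but they absorb near 700 nm, while J-aggregates absorb near 890 nm and are unlikely in fresh, dilute dye. Bleaching during an ascending scan would weaken the later wavelengths and push the peak blue. Attenuation across the bore, or saturation by strong pulses, would mainly flatten the peak, although a flatter peak is more easily displaced by a small error in energy correction.

The tubing is harder to dismiss. Indocyanine green is amphiphilic, and binding to hydrophobic surroundings can move its maximum from about 780 nm towards 800 nm. A narrow PTFE tube offers considerable wall area, and the water-filled control cannot reveal a signal from adsorbed dye. Whether enough binds to shift the whole spectrum is uncertain. An offset between the scanner's nominal and actual wavelengths is also plausible, and would reproduce just as neatly across replicates.

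She should treat the curve as provisional, without concluding that the dye's photoacoustic spectrum truly differs from its absorption. Next she should flush one dye-exposed tube with water and rescan it in place beside the control, then check the laser output near 780 nm with a borrowed calibrated spectrometer. A residual band near 800 nm would implicate the wall and call for a hydrophilic holder, whereas a laser offset would call for correcting the wavelength axis. If neither appears, the shift remains unexplained and the curve is not ready for unmixing.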